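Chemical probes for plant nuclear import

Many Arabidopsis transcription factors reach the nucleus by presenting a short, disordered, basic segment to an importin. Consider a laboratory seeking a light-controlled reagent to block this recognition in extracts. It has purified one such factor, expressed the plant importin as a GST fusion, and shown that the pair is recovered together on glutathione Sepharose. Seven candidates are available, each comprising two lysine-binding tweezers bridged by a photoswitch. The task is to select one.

The recovery assay should not be assumed to work once the candidates are added. Divalent photoswitchable tweezers can bind the resin itself, potentially lowering their free concentration or anchoring the factor to it. Active compounds then look inactive, and selection rewards poor adsorption. Fluorescence anisotropy avoids this bias because it needs no solid support.

The probe is a synthetic peptide covering the basic segment, labelled with Cy5 and used at about 50 nM in PBS. Begin with a saturating importin titration in solvent alone.

For each candidate, incubate new probe with compound before introducing any importin. An established tight complex may resist displacement, giving another false negative. Use a common, soluble concentration, initially 20 µM, and examine samples irradiated at 520 nm (E) and 365 nm (Z) independently. Supplement the importin stock with identical probe and compound concentrations, then titrate on a fixed schedule, checking that readings are stable.

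Each curve is described by

r = r0 + (rmax − r0) × [S − √(S² − 4Fx)]/(2F),

where S = F + x + KD, F and x denote total probe and importin, and r0 and rmax denote the lower and upper plateaus. The selection score is the apparent KD with compound divided by the KD without it. Retain the highest reproducible scorer and reject those indistinguishable from solvent.

A potent blocker may put the upper plateau out of reach, leaving KD uncertain despite an excellent R². Add more importin where possible, compare confidence intervals, and report unresolved candidates as equal. Tweezers also quench labelled peptides and may aggregate, so record total intensity, run a free-dye control and check for particles.

The procedure rests on limited evidence, and a peptide may miss effects that require the whole protein. Confirm with the full-length factor by pull-down, provided that importin-free beads incubated with factor and compound show no persistent yellow colour or added retention. Activity in extracts or living plants requires its own test.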